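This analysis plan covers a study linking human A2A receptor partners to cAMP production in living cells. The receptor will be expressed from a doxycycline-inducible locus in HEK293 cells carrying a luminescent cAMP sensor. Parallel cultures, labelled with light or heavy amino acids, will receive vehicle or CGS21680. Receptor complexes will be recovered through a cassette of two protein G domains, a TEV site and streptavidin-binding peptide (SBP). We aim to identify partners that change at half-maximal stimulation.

The primary analysis will use receptor with the cassette at its N-terminus, with SBP nearest the receptor. This end tolerates the fusion although it is short and lacks a signal peptide. C-terminal fusions are excluded because, despite the long tail, they raise the cAMP EC50 by more than an order of magnitude. Antagonist affinity does not reveal that defect and will not suffice to qualify a line.

Experience with this placement is narrow, so we will verify it before collecting proteomic data. In three tagged and three untagged clones, doxycycline will be adjusted to give similar Bmax by antagonist saturation binding, preventing extra receptor from concealing weak coupling. Luminescence will be fitted across a full CGS21680 dilution series within the sensor's working range. We will calculate R = EC50(tagged)/EC50(untagged) and proceed only if R is near one, within between-clone variation, with comparable maxima.

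Heavy-to-light ratios at the EC50 will be normalised to recovered receptor, with receptor-free purifications defining background. Surface expression will also be reported, because eluates include immature receptor outside the responsive pool.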